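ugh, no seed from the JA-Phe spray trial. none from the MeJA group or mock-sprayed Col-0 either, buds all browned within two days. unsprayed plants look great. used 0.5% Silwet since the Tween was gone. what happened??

The Silwet almost certainly burned the buds. Your mock plants browned too and the unsprayed ones are fine, which puts the blame on the carrier. Silwet is a much more aggressive wetter than Tween, and 0.5% is ten or more times the usual floral dip rate. This trial tells you nothing about JA-Phe yet.

Go back to 0.01 to 0.05% Tween 20, or use Silwet at 0.005 to 0.01%. For 0.01%, add 1 mL of a fresh 1% dilution per 100 mL of spray. Keep ethanol or DMSO equal across groups and ideally at or below 0.5%, since excess solvent can add to the damage. Mist lightly, away from strong light.

Before repeating, spray a few spare Col-0 daily for three days with the new carrier alone. If the buds stay green and open normally, go ahead. If they brown, compare solvent alone with surfactant alone, or wait for Tween and apply small droplets to the clusters.

Add a JA-Ile group too. Even this active conjugate tends to fail as a spray where MeJA works, probably because it doesn't reach the anthers, so a JA-Phe failure means nothing unless identically applied JA-Ile rescues. If both fail, consider application inside buds (unproven) or a COI1-JAZ binding assay.

You may not need to resow. If the rosettes are healthy, cut off the damaged tips and side shoots should give you fresh buds in one to two weeks. Keep plants in their original groups, with MeJA well away from the rest so its vapor doesn't give you a false rescue.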